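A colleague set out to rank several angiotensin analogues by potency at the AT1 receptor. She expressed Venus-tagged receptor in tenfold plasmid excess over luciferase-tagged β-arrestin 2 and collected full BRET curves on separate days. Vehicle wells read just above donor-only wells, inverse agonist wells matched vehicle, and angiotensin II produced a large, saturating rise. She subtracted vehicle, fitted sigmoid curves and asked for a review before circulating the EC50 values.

A hasty review would reject these curves because of the receptor excess, and would send her back to the bench for nothing. That excess causes trouble when a constitutively active receptor, such as P2Y1, recruits much of the arrestin before ligand arrives. The signs are an elevated baseline, a weak agonist response and a clear drop with inverse agonist. In that case, receptor DNA should be diluted over orders of magnitude while arrestin stays fixed.

Her unstimulated cells read almost the same as donor-only cells, so there is no appreciable prior recruitment to hide a response. The inactive inverse agonist and strong angiotensin II signal agree with that reading. Her transfection and analysis are appropriate.

She should finish in the ordinary way. For each day, she can keep the vehicle-subtracted acceptor-to-donor ratios, fit them against log concentration and confirm that each curve reaches a plateau. She should then average log EC50 across days and circulate the ranking with confidence intervals, listing each maximum relative to angiotensin II.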